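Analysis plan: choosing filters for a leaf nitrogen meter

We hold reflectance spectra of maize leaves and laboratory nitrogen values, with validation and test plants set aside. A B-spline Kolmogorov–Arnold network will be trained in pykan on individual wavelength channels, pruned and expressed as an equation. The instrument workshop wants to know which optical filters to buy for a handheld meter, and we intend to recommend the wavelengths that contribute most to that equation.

Wavelengths will be ranked only after we establish that the equation represents its network. One seeded extraction cannot establish how dependable the ranking is, since pykan may choose different edge functions on identical runs. Individual channels are particularly prone to poor conversion.

Every extraction will begin with a full calibration pass and end with about 200 joint refitting steps, sparsity penalty removed. We will use ten seeds. Three, including the lowest scoring and the intended final one, will each receive six identical runs, spread over existing and new processes. Network agreement will be confirmed and all expressions saved on creation.

Validation fidelity will be one minus the mean squared equation–network difference divided by the variance of the network's predictions. Values below about 0.5 will count as failures. This boundary is provisional, so nitrogen accuracy will also govern selection. Variation within seeds will be tabulated apart from variation across them.

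In parallel, we will bypass conversion by cross-validating Chebyshev, power and Gaussian radial edges, seeding before initialisation. Inputs will be mapped to [−1, 1] by training ranges, with excursions clipped and flagged.

The recommendation will use one equation chosen before testing and will note wherever other faithful equations favour different wavelengths.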